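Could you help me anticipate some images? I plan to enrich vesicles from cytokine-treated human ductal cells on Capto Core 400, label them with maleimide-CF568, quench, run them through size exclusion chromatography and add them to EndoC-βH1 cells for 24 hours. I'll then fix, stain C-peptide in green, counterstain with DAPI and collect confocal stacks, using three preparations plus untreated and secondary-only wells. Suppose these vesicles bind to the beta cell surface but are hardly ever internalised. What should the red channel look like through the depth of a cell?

Let's follow the dye. The maleimide attaches covalently to accessible thiols, mostly on vesicle surface proteins. Could leftover dye enter the cells and imitate uptake? We quench it, so it can no longer react with them, and size exclusion easily separates something so small from vesicles. CF568 is also charged and water soluble, with little tendency to cross membranes or form vesicle-sized aggregates. Any trace taken up by pinocytosis would be dilute and poorly retained through fixation and washing.

Next, we could have labelled soluble proteins, which cells might endocytose independently. However, Capto Core removes most proteins below about 400 kDa, and size exclusion depletes them again. A little label may also come off during the 24 hours, through shedding or thiol exchange, but it disperses into a large volume of medium. These routes might give a few faint internal dots, far short of obscuring the bound vesicles. Fixation then crosslinks the labelled proteins in place, so they should survive permeabilisation for C-peptide staining.

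Finally, we follow the light. Confocal resolution in depth is roughly 0.7 to 1 µm, so a surface spot bleeds into neighbouring slices and can appear internal over thin cytoplasm. The cell body is several micrometres thick, which leaves us clear central sections.

We should therefore see red puncta or patches across the top of the cell, becoming a broken ring in the middle sections, outside the green C-peptide granules and the blue nucleus, with an essentially dark interior. Near the coverslip we expect red mainly around the edges, since access underneath is limited, and perhaps some vesicles stuck to the coating. Side views should show a red cap over each cell or cluster. We should judge location from those views and single slices, because a maximum projection will make surface spots look internal.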